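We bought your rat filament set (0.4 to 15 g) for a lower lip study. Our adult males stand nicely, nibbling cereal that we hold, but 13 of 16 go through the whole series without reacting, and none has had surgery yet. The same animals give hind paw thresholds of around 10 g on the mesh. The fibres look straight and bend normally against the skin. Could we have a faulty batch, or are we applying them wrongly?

My best bet is that your set stops too low for rats that are eating. Feeding is a good way to expose the lip, but normal thresholds can then average roughly 16 to 32 g, above your top filament. A faulty batch is unlikely, given that the fibres bend normally and you get sensible paw thresholds with them.

Keep the cereal and add 26, 33 and 40 g filaments, starting the series at 8 g. Approach slowly from below and to the side, avoiding the whiskers. Apply the filament perpendicular to the same spot of skin until it bows, hold for one to two seconds, and leave about 30 seconds between touches. Count a brisk head withdrawal, face wipe or bite at the filament, watching that you are not just pushing the head aside, and take the lowest force giving three responses in five.

The next possibility is that the force is not being delivered properly, because the tip skids or the soft lip gives way. Aim just below the lip margin, where the jaw supports the skin, and clip the fur the day before if needed.

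The range varies with the setup, so retest four to six nonresponders with the heavier filaments. If they now respond, you have your answer. Press a few filaments onto a balance too, which settles the batch question in minutes.

If they still reach the ceiling, try 60 g or an electronic von Frey. Or test without food, when they are still, after habituating them for 10 to 15 minutes a day over three to five days to a small cage or loose towel hold. Sort this out before surgery, since a ceiling baseline can still reveal strong hypersensitivity but cannot show numbness.

Keep hunger and food the same throughout. After surgery, compare each side with its own baseline and with shams, because the uninjured side's threshold can rise and make an unchanged injured side look hypersensitive.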